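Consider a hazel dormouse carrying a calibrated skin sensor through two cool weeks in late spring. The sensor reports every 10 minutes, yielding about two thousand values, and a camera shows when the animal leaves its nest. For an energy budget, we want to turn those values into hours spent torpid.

Such a record mixes warm and cold readings, and the warm ones rank highest whenever they occur. The mode follows whichever state dominates, while a pre-departure reading may catch skin that is still cool. Either can set the reference too low and erase torpor.

Let w be the fraction of readings that are warm. Sorted from lowest to highest, they occupy the quantiles from 1 − w to 1. Quantile q is therefore warm when q > 1 − w. Choosing q = 0.80 avoids relying on a few extreme values and requires w > 0.20.

Warm skin also fluctuates, so we allow a margin:

Cutoff = 80th percentile of the animal's pooled readings − 3°C.

Time in torpor is the summed duration of runs of two or more readings beneath it.

Everything depends on w, so plot the percentile against the trace. If it lands among cold values, the duration is only a lower bound. Neither constant follows from physiology. Vary both to assess sensitivity, or check them against simultaneous metabolic measurements.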